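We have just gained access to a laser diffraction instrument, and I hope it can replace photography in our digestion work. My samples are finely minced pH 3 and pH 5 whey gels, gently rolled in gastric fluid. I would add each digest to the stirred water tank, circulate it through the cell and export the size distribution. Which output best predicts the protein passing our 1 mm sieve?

None is reliable alone, because dilution and pumping can break clumps before they are measured. Sticky pH 3 mince can stay clumped through gentle rolling and lodge on the sieve, while equally fine pH 5 mince passes.

First pour a spare tube gently into a dish and photograph it undiluted. Treat pieces that move together as one object, calculate d = 2√(area/π), and report the area share above 1 mm. Then disperse it to size the fragments. This approach is untested, so check it against measured passage.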